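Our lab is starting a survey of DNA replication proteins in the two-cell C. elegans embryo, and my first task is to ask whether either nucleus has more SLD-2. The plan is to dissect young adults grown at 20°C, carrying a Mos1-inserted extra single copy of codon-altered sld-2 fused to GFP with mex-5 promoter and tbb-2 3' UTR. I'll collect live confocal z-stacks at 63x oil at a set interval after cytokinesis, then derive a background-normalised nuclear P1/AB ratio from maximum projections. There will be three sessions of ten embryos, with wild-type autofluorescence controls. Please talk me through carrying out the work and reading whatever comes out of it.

If this survey gave a wrong answer despite clean controls, I would look first at the reporter, because autofluorescence controls cannot show whether it behaves like native SLD-2. However, two-cell protein is largely maternal, so the promoter has little opportunity to distinguish the sisters, and the tbb-2 UTR supports broadly uniform translation. GFP would have to alter partitioning, import or turnover differently in the two cells. That is possible but unlikely, although the construct could miss an asymmetry driven by the native UTR.

The other unseen step is projection, which reports something closer to concentration than total amount and favours the shallower nucleus. With the sisters lying side by side, depth bias should be small.

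Go ahead as planned. Mount embryos without crushing them, choose an interval when both nuclei are fully formed and well before AB envelope breakdown, and cover both with fixed, unsaturated settings. Identify AB as the larger, anterior cell, subtract background and average the log ratios across embryos. A P1/AB ratio consistently below one means that SLD-2::GFP is more concentrated in AB, above one means P1, and near one means no detectable difference at that stage. Antibody staining would be a sensible later confirmation for native protein.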